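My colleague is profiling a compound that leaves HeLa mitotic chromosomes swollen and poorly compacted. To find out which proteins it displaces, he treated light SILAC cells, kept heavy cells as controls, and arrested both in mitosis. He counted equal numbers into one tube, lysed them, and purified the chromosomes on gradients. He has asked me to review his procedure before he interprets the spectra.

Combining cells at the start is standard practice, but it assumes that both kinds of chromosome survive purification equally well. Swollen ones may not. If half are lost, unaffected chromosomal proteins look twofold displaced. Rescaling to histone H4 is an unreliable remedy because it can make unchanged background look enriched.

The evidence for this comes from condensin depletion in one cell line, where fragility was only inferred, so he should test his own system. He can isolate each population alone and compare DNA yield per mitotic cell and micrococcal nuclease ladders. Comparable yields would justify his procedure. A lower yield with unchanged nucleosome spacing would point to poor recovery.

In that case, he should grow extra treated cells and purify the conditions separately, pooling about three preparations each. Before adding SDS, he should measure each pool's DNA concentration c with PicoGreen, then mix the same DNA mass m from each, using volume m/c. After confirming that core histone ratios are near one, he can report log2(R_protein/R_H4), with R as treated/control.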